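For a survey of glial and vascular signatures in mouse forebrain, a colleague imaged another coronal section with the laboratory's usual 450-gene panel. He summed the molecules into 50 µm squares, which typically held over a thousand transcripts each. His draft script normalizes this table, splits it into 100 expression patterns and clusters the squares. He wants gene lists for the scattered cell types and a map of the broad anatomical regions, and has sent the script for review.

A hasty report would call every cluster a cell type, although squares containing several cells often cluster by neighborhood. He should read regions from the clusters and cell types from the component weights. With that reading, his plan is sound.

The grid becomes a concern when a panel of this size is counted in squares about one cell wide. Those hold sparse fragments, which is probably why independent component analysis can return components describing single genes. His squares are 50 µm wide and hold over a thousand transcripts, ample for a cell type's markers to vary together. Mixing within them is acceptable because the analysis separates overlapping sources. He can keep his grid and proceed as usual.

1. Drop squares with fewer than five transcripts, normalize with sctransform, and keep all genes.
2. Run FastICA with about 100 components. Extra components can be merged afterward, while too few would leave signals combined.
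3. Flip each component so that its most extreme weight is positive, and retain those with kurtosis above 3.
4. Within each component, calculate z = (loading − mean loading) / standard deviation of loadings. List the genes with |z| ≥ 3 as its contributors.
5. Annotate each component from that list and its spatial map. Confirm that microglia, astrocytes and endothelial cells each appear with several coherent markers.
6. Merge redundant components, and remove artifacts, uninterpretable signals and those confined to a few squares. Keeping roughly 60 to 80 would be plausible.
7. Cluster the squares on the retained components, and compare the resulting map with the anatomy.

The contributor lists supply the signatures he wants, and the grid is fine enough for broad forebrain regions. He would need segmentation if he later asked about individual cells, but the present job can go ahead at the width he chose.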